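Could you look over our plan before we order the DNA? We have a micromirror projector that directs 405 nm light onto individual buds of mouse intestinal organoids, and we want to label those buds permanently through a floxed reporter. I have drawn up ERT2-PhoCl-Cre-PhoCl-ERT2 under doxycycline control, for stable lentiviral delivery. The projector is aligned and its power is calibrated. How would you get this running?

Change the DNA order first. Your flanked protein can turn red under light yet fail to recombine in stable cells, perhaps because Cre escapes only when both PhoCl sites separate. Precise projection does not remove that requirement.

Order full-length Cre with nothing on its N-terminus, followed by one PhoCl and two ERT2 domains joined by roughly seven glycine and serine residues. One cut sheds both anchors, and the pair leaks less than a lone ERT2. Confirm that both repeats survive lentiviral delivery.

Sort for low and high induced green fluorescence before adding the reporter. To restrain leak, titrate doxycycline from around 50 nM and wash it out after 24 hours. Promptly project three 30-second exposures at 0.5 mW/mm², spaced four hours apart.

Five or six days later, count switched cells given neither treatment, light, doxycycline or both. Maximise (both − neither)/(doxycycline − neither) while retaining enough labelled cells. The layout advice rests on little evidence, mostly from cell lines, so let those counts decide whether it works in your buds.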